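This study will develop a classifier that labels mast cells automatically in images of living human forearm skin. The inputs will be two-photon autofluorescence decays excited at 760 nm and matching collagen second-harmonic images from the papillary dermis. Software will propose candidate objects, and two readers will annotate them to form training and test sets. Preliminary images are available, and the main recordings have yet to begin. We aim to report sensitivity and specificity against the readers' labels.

Acquisition and candidate selection will be set for long-lifetime cells. Although they are the brighter group in unsensitized culture, in skin they give only a little over a third of the signal of short-lifetime cells. Proposing only bright objects would drop many from both training and test sets, so the reported sensitivity would conceal the loss.

1. Readers will search preliminary images unaided for granular cells about 10 µm wide, including faint cells in collagen gaps.
2. We will fit two exponentials, provisionally group amplitude-weighted lifetimes above 1,000 ps and below 800 ps, and check the distribution.
3. We will measure both groups' brightness at matched depths, because the expected ratio comes from one instrument.
4. At constant, safe power, exposure will equal pilot time × required photons / binned pilot photons of the long group. The candidate threshold must retain that group.
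5. Before training, selected fields will be reacquired with longer exposure and a lower threshold. A higher long-lifetime fraction will trigger revised settings.

Sensitivity will be reported separately for each lifetime group, without equating groups with activation states.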